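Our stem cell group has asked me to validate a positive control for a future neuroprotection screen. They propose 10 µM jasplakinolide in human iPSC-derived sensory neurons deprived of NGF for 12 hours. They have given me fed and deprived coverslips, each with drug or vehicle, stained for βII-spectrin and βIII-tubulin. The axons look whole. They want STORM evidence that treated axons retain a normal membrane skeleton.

Before I call anything normal, I need to know that spectrin is both regular and present throughout. In mouse DRG axons, this dose maintains the pattern in most places but leaves some stretches bare, while NGF loss disrupts the pattern without shrinking coverage. Regularity alone could therefore endorse a damaging control. That evidence is narrow and may not transfer to human cells, so I'll compare drug with vehicle in the fed pair.

I'll select isolated axons from tubulin alone. Healthy mouse axons seem less periodic proximally, so I'll start distally and confirm the zone in fed vehicle cells.

From aligned widefield masks, I'll calculate the spectrin-positive share of tubulin centerline length, testing several values around one background-based threshold. Each gap must contain sharp, uninterrupted tubulin.

From STORM, I'll average each axon's autocorrelations over 1,900 nm segments binned at 10 nm, then subtract the 95 nm trough from the 190 nm peak, both keeping and omitting blank segments.

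If coverage drops, I'll titrate against both readouts. I can't assume that 1 µM avoids gaps.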